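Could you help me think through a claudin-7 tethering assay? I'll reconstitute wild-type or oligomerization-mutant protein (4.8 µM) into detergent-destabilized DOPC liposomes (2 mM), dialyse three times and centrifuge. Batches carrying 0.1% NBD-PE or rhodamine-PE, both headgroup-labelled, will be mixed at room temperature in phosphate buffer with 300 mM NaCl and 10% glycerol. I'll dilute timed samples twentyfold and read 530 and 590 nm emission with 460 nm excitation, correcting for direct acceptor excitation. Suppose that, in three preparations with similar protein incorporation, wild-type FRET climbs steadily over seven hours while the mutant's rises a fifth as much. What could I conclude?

I start with what produces the signal. NBD and rhodamine must come within several nanometres of each other, so dyes that begin on separate liposomes need their membranes to meet or their lipids to mix.

Could the liposomes manage that by themselves? Chance encounters are too brief and rare to contribute much, particularly after twentyfold dilution, and they wouldn't accumulate over seven hours. Headgroup-labelled phospholipids with two long chains exchange very slowly, and DOPC vesicles are reluctant to fuse. Residual detergent could speed either process, but the mutant has the same lipids, dialysis and buffer, with similar protein incorporation. Background would have to be about five times higher specifically in the wild-type samples across three preparations, which I find unlikely. The mutant's small rise gives a reasonable upper estimate of that background, and protein-free liposomes would show how much of it is residual mutant activity.

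I also wonder whether the membranes stay separate once the protein has brought them together. At 0.1% label, transfer across a small contact patch is weak, so even limited lipid mixing at those contacts could supply a substantial share of the signal. That limits how I would interpret its size, but it would still reflect protein-dependent membrane contact, since the mutant does so much less.

I would conclude that wild-type claudin-7 promotes progressive, close association between liposomes, and that the oligomerization mutation strongly impairs this, supporting oligomerization-dependent tethering, provided the mutant is otherwise properly folded. I wouldn't translate the fivefold signal difference into five times as many tethers, or say whether the mutation disrupts interactions within one membrane or between two. If you also want to claim that tethering occurs without fusion, add a lipid-mixing assay using doubly labelled and unlabelled proteoliposomes, or examine the contacts by cryo-electron microscopy.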